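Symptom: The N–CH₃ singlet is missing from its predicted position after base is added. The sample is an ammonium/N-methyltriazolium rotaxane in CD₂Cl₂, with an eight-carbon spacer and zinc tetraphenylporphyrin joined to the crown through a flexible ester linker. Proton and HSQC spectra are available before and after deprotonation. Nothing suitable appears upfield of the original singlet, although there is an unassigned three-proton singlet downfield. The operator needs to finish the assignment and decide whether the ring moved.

Spectra like these arise because each shift is averaged over the shapes a molecule adopts. The protonated dication probably folds tightly, placing the empty triazolium in the porphyrin's shielding region. When the crown moves onto the triazolium, that contact is disrupted. The lost shielding outweighs what the crown supplies, so expect N–CH₃ to move roughly 0.6 ppm downfield. Predictions borrowed from undecorated shuttles omit this contact and get the sign wrong.

1. Take the downfield singlet as the likely N–CH₃ and confirm its carbon correlation by HSQC.
2. Use a model to see what the porphyrin can reach in each state. Eight carbons do not guarantee separation, and even a short linker can turn.
3. Locate the ring independently. Look for changes near +1.5 ppm at the triazolium C–H, +0.7 ppm at its neighboring CH₂, and −1.2 ppm at the CH₂ groups beside the ammonium. If all agree, report successful switching.
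4. Deprotonate an analogue lacking the porphyrin, which should restore the upfield movement. Changes of 0.1–0.4 ppm far from both stations in your original sample also suggest folding.
5. If you need geometries, run repeated CREST searches with GFN-xTB on both states. Retain closed, half-open and open structures, sorted by solvent-accessible surface area and contacts at zinc.
6. Rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can change the order. Obtain populations from normalized exp(−ΔG/RT) weights, and check that the populated structures explain the methyl shift.

Describe folding as the likely cause, because its support comes mostly from implicit-solvent calculations. A downfield change somewhat different from 0.6 ppm is no reason to reject the assignment.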